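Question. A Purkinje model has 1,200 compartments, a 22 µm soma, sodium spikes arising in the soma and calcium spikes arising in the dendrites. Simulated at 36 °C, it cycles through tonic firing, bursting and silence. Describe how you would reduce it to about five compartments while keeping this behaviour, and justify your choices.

Model answer. The cell has two spike generators some distance apart, and merging branches shortens that distance. Correcting membrane area does not give it back. Generators brought together can lose a pattern of activity, probably because each now influences the other too strongly.

Here, tonic firing lasts only while potassium current restrains the dendrites. A nearby soma probably overcomes that restraint at once, so a plain collapse should be expected to give only bursts and silence. This direction is particular to the cell, since shortened neocortical pyramidal models can lose bursting instead.

I would therefore restore the distance, for which extra dendritic load is no substitute. Keeping the soma, I would collapse the tree into three cylinders and attach them through a long, thin coupler with the dendrites' active and passive properties, initially 400 µm by 3 µm. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities are multiplied by C, the original dendritic area over the reduced area. Finally, I would tune the coupler at this model's axial resistivity against all three modes, updating C each time and adding length if bursting begins immediately.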